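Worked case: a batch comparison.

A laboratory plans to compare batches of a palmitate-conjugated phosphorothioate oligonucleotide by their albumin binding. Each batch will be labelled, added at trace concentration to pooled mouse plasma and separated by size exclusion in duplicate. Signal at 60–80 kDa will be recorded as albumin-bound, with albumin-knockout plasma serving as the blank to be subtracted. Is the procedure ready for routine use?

Both measurement and blank rely on elution position to announce a change of identity. Yet different species can arrive at the same place, so a real change may leave a trace untouched. Sugar chains extended with alternating neutral and charged units can emerge from an ion-exchange column with the starting material, because the two effects cancel, and a working enzyme looks dead.

Nothing need cancel here, but exchanging albumin for an equally large carrier would be just as invisible. The raw peak could overstate albumin binding, while subtracting the blank could make good batches appear to bind almost none.

The procedure is not ready. Although evidence is limited to one conjugate, the signal in knockout plasma remains mostly at 60–80 kDa, with little on lipoproteins. A plausible carrier is histidine-rich glycoprotein, whose tight grip on the oligonucleotide itself compensates for its scarcity.

Drop the subtraction. Compare batches by fluorescence polarization against purified albumin, using 2 nM probe and an unconjugated control. If plasma shares are also required, measure histidine-rich glycoprotein, transferrin and lipoproteins likewise, rank all carriers by concentration divided by Kd, and confirm by depletion and add-back.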